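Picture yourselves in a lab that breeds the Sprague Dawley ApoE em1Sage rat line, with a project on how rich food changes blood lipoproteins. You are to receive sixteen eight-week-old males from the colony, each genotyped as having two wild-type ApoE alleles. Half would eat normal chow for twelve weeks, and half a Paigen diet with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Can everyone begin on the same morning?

The colony's name and that recipe should ring a bell. Young knockout males of this line die suddenly within some two weeks of starting the diet. Laboratories do not all agree on that outcome, so if I handed you knockouts, you would consult your own matching survival records or run a small monitored pilot.

Now read the genotypes again. These sixteen have two normal copies of the gene, so they make working ApoE, the protein that helps clear lipids from blood. The deaths require the diet together with absent or defective ApoE. Whichever ingredient does the damage, your rats lack the other half of that combination. Wild-type Sprague Dawley males survive four months on this feed, and you need only twelve weeks.

So you run an ordinary feeding experiment. Take baseline blood, allocate cages to diets at random, weigh the animals weekly and keep up routine welfare checks. Collect the final samples under the same conditions in both groups and compare their lipoprotein profiles. Go ahead and start all sixteen that morning.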